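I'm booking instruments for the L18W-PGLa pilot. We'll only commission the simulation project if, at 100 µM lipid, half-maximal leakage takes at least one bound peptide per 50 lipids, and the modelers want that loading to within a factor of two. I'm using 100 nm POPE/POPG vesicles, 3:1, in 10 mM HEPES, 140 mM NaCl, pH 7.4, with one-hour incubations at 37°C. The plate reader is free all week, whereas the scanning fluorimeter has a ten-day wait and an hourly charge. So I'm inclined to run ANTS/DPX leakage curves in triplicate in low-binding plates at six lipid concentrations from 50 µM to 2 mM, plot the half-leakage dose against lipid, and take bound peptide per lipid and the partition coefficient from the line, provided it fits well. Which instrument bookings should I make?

Your threshold corresponds to 2 µM bound peptide at 100 µM lipid, so the question is whether leakage alone can tell you how much of the dose is bound. Your line is a mass balance, with bound peptide per lipid as its slope and free peptide as its intercept. That works provided the same loading gives half leakage at every lipid concentration.

Loss to plastic could distort it, but low-binding plates make that a lesser worry. Optical attenuation at 2 mM should largely cancel when each concentration has its own full-release reading. Electrostatics makes the partition coefficient depend on loading, but that alone doesn't spoil a line measured at constant loading.

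Contact between vesicles is harder to dismiss. You are adding a cationic peptide to anionic, PE-rich membranes, which favors aggregation and fusion as their charge is neutralized. If contacts contribute to leakage, your fortyfold lipid range could change the loading needed within the hour. Would a poor fit warn you? Not necessarily. Suppose, purely for illustration, that the doses follow 3 µM plus one peptide per 200 lipids. You would report 1 per 200 and cancel the simulations. Yet the dose at 100 µM is 3.5 µM, and if most of that is actually bound, the loading is near 1 per 30 and passes. A loading that falls with lipid concentration can masquerade as free peptide in the intercept.

I can't say that will happen, but replicates won't expose it, and it could reverse your decision. An independent binding measurement at 100 µM would, and your tryptophan provides one through its emission shift. At a few micromolar peptide in a scattering suspension, that calls for proper spectra.

So book the plate reader this week and reserve one short fluorimeter session now, about half a day. Use the plates to find the half-leakage dose at 100 µM, then measure its bound fraction after an hour at 37°C against free and fully bound reference spectra. Use dye-free vesicles with matched scattering blanks. If the two estimates disagree, base the decision on the direct one. I'm confident the session is worth the wait, and moderately confident it will deliver your factor of two.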